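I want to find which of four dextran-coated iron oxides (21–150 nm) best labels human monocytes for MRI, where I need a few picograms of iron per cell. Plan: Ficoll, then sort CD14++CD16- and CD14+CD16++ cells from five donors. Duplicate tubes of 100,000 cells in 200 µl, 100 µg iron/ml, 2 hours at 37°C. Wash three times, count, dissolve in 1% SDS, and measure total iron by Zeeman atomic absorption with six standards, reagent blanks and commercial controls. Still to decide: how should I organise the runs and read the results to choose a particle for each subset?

Let's follow a monocyte through the tube. It arrives with its own iron, which the spectrometer cannot distinguish from particle iron. Could that inflate uptake or separate the subsets? We would expect roughly femtograms to tens of femtograms per cell, against a target of a few thousand femtograms. Even a severalfold difference between subsets would not change which particle reaches that target.

Next, the cell spends two hours warm, settling, taking up particles and perhaps sticking to the wall. We may lose some cells, but counting after washing corrects the denominator. Provided we use polypropylene and transfer the counted suspension before lysis, stranded cells contribute no iron. Two hours is also too short for substantial differentiation, so we are still comparing the populations we sorted.

Then come the washes. We offered 20 µg of iron, while 3 pg in each of 100,000 cells is 0.3 µg. Three washes at roughly fiftyfold dilution each leave under a nanogram of free iron, which is negligible. Sedimenting aggregates could survive washing, but one cell-free tube per particle will reveal that. Particles firmly bound to the cell surface will count, and they also contribute MRI contrast.

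So we can go ahead. We run all four particles on both subsets from one donor on the same day, staggering additions to keep exposure equal and including unlabelled cells where yield permits. We measure each donor's samples together in mixed order, with standards in matching SDS and controls at intervals, diluting into range. We subtract blanks, divide by recovered cells, average duplicates and compare particles within each of the five donors. For each subset, we choose the particle that most consistently reaches a few picograms per cell with good recovery and viability, using relaxivity to break ties. If none reaches that level, the best one needs a higher dose or longer incubation.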